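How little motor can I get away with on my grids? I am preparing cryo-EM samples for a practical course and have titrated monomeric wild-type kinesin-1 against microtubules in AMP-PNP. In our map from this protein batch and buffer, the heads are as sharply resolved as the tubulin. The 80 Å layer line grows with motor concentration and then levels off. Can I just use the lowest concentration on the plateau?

The intensity at 80 Å reports both how many heads are bound and how precisely they sit on the lattice. It misleads when a mutation or nucleotide lets attached heads move, and coverage must then come from real-space density and co-sedimentation. Your sharply resolved heads show that this motor binds rigidly in this buffer, and you have changed only its concentration. So yes, read the line as occupancy, remembering that intensity goes roughly as occupancy squared. Compare equal amounts of filament at similar defocus, and choose the lowest concentration safely on the plateau.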